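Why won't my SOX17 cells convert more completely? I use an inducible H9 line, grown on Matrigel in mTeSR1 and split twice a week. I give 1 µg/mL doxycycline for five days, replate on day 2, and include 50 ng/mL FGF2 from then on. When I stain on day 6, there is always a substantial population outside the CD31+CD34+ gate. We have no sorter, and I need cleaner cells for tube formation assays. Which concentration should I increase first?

Most people respond by titrating the induction reagents, but yours are already sufficient, and FGF2 stops helping much above 25 ng/mL. A titration also leaves untouched a variable that can matter much more, which is the medium your stem cells live in beforehand.

Switch your undifferentiated stock from mTeSR1 to E8, which contains no albumin. Keep it there for several passages, trying three at first, and freeze some vials. Then run your existing induction unchanged. Don't count a single feed on the previous evening as adaptation. When this works, a culture that was a little over half double-positive can become roughly 90% pure.

Be aware that this has thin support, from one lab and one embryonic line. Nobody has shown that albumin itself is responsible, either. You can test it by keeping one plate in mTeSR1, inducing both together, and staining on the same days from day 5 to day 8. Keep CD31 in your panel, because CD34 or VE-cadherin alone can flatter an incomplete conversion. Use whichever starting culture repeatedly comes out cleaner.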